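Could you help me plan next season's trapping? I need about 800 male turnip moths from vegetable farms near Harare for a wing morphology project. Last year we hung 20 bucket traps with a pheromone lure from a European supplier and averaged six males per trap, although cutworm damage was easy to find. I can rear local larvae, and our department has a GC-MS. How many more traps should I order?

Test the lure before buying traps. Pheromone blends vary geographically, and yours may not match what your females emit. Even regional products can miss: eastern spruce beetles can come several times more readily to a locally matched blend without frontalin, their classic attractant, than to the lure sold for their area.

1. Rear local females and analyze what they release while calling.
2. Build a blend in those proportions. Prepare it with and without the best-known commercial ingredient, and keep the purchased lure as your reference.
3. Randomize the lures within about ten blocks in infested fields, using identical, well-separated traps. If a sample is lost, discard that date for its whole block.
4. Identify the moths and total the target males per trap.
5. Fit a Poisson mixed model, count ~ lure + (1 | block). Check overdispersion, test lure by likelihood ratio, and compare pairs with Tukey adjustment.

Then divide 800 by the winner's males per trap and add a margin. Only this field comparison can tell you how much your moths' catch will improve, if at all.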